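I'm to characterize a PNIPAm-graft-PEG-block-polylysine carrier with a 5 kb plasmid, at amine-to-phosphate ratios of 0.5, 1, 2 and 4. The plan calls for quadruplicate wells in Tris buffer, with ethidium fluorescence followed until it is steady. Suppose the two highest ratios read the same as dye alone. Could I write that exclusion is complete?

Incomplete equilibration is the obvious objection, but waiting for a steady signal answers it. What bothers me is that my zero would come from a mixture lacking the very ingredient under test. If that ingredient changes how efficiently signal is made, I'll mistake its effect on the measurement for an effect on the sample. I remember that brighter calcein in intestinal organoids is taken to mean less pumping, although gut microbes may simply induce the enzymes that make the dye fluorescent.

I have no enzymes, but my polymer can act on ethidium directly. This family can quench it by about 25% without DNA. The real floor would then lie below dye alone, and fluorescence from accessible DNA could fill the gap unnoticed.

So no, equality wouldn't establish complete exclusion. Nor should I borrow the 25%, which is a preliminary figure. I'll prepare four polymer-plus-dye blanks, one per concentration, in the same Tris and incubated equally long. I'll subtract each from its polyplex reading, and only then quote the remainder as a percentage of free DNA minus dye alone.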